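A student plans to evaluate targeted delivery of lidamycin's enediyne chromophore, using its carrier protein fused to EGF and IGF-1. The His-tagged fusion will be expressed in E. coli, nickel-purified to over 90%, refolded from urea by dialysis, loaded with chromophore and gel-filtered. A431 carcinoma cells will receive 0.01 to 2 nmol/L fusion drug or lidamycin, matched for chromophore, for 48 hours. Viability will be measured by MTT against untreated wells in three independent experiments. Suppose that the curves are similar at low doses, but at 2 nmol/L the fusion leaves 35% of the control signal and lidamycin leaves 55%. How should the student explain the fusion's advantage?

Let's write down what differs between the wells. The chromophore is matched, but the fusion also brings two growth factors. Better delivery is one explanation, so we need to ask what the protein would do alone.

Could bacterial contaminants or misfolded protein be toxic? At 2 nmol/L we are adding only tens of nanograms of protein per millilitre, with impurities a fraction of that. Dialysis and gel filtration remove urea, and A431 cells are not especially sensitive to endotoxin. Nonspecific toxicity is unlikely to explain a twenty-point gap.

Correctly folded EGF is a much bigger concern. A431 cells carry exceptionally abundant EGFR, and although very low EGF concentrations can stimulate them, nanomolar concentrations inhibit their growth and can cause apoptosis. Our top dose corresponds to roughly 12 ng/mL EGF, within that inhibitory range, and incomplete chromophore loading would mean still more ligand. MTT cannot distinguish this arrest from enediyne killing.

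How much inhibition would we need? Dividing 35 by 55 gives about 0.64, so an independent reduction of roughly 36% would explain the entire advantage. That is plausible for EGF on A431 over 48 hours. The curve shape also fits, because the gap appears where EGF becomes inhibitory, whereas better receptor-mediated delivery should generally help at lower doses too.

The student therefore should not attribute the advantage to targeting. The likeliest explanation is EGF-driven growth inhibition added to ordinary chromophore toxicity. We should test chromophore-free fusion at matched protein concentrations, both alone and mixed with lidamycin, alongside EGF plus lidamycin. Since empty carrier might pick up chromophore, that last mixture is particularly useful. If the mixtures also leave about 35%, we need no delivery advantage to explain the result. Receptor blockade alone would not settle it, because it would suppress both uptake and signalling.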